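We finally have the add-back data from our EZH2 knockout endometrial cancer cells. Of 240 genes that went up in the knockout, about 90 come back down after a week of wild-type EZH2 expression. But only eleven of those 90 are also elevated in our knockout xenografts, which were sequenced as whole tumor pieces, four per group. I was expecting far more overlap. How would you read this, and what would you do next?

I would read eleven as a minimum, because whole tumors at four per group make an insensitive comparison. Variable stroma and necrosis add noise, mouse reads can mask human changes, and intersecting significance lists understates agreement. Real biology probably contributes too, since genes released from EZH2 repression still need activators that may be absent in vivo. If your cells grew as monolayers, some responders, especially Hox genes, may also keep residual H3K27me3 and stay silent in tumors, though this is uncertain in endometrial cancer.

Start by separating human and mouse reads with a combined reference or Xenome, then renormalize on human counts. Test the 90 as a set by GSEA, and plot their fold changes in culture against those in tumors. Also check the edited allele fraction in each tumor, particularly if you injected a pool, since cells retaining EZH2 can outgrow knockouts.

A general upward shift means the program holds and you lacked power. If the genes are already high in control tumors, or silent in both groups, the response probably depends on the growth environment. In that case, compare knockout and control in 3D culture, which may predict the tumors better, and check whether the silent genes keep H3K27me3 there. If wild-type alleles have returned, repeat with verified clones.

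Next I would run H3K27me3 CUT&RUN in parental, knockout and add-back cells to identify direct targets, ideally including a catalytically dead add-back. If the tumor result remains ambiguous, use RNAscope on existing blocks before committing to more mice. The eleven are your best leads, but keep the 150 unrescued genes in view, as resilencing can take longer than a week.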